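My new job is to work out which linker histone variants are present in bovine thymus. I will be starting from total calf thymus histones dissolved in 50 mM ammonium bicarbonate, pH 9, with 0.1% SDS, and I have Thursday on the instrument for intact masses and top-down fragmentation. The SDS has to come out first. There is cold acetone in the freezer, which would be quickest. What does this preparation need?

It needs to keep H1. From this buffer, acetone leaves H1 undetectable and adds +98 Da satellites, though the evidence is slim and unquantified. Trichloroacetic acid (TCA) retains H1 but favors it, so I can't report original histone ratios. I'll drip 33 µL of 100% (w/v) TCA into 100 µL, ice it for 30 minutes, spin cold, rinse twice with ice-cold acetone and air-dry. Acetone precipitation would first have to show H1 and no satellites in a split sample. I haven't time for that, so I'm using TCA.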